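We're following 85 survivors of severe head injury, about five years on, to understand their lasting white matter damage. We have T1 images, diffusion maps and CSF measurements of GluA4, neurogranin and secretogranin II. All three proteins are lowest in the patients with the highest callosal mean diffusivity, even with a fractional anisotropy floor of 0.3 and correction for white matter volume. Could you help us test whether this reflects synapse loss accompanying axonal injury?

Ventricles often expand after severe injury. That could dilute your proteins while adding fast-diffusing fluid to callosal voxels, creating a correlation that passes both your safeguards.

From the T1 images, obtain ventricular and intracranial volumes. Predict the first from the second by regression, and z-score the residuals. Rerun each protein's model on the same patients with that score added, showing both coefficients and their confidence intervals. One protein may hold while another fades. Where a coefficient falls considerably, you cannot distinguish the link from ventricular expansion, although that expansion may itself mark real injury.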